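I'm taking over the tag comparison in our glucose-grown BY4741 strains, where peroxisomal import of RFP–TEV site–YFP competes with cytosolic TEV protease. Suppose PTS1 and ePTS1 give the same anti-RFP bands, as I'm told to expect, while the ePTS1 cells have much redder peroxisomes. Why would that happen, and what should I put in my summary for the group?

The mismatch is real: blots don't distinguish these tags, while images at high protease differ about tenfold. Its cause is unsettled. TEV might enter peroxisomes bound to the reporter and keep cutting, or the blot might be too insensitive. My choice is the same either way, since protease-free assays back the images. At the highest protease level, I'll measure B, mean peroxisomal over mean cytosolic RFP brightness. I'll estimate the imported fraction as Bv/(Bv + 1 − v), assuming peroxisomes fill v ≈ 0.0085 of the cell, and rank the tags by B.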